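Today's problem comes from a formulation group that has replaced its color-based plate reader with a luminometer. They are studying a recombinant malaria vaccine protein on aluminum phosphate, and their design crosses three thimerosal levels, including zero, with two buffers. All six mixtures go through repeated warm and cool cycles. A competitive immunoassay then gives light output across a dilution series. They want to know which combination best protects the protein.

Each light reading comes from antibody that the vaccine failed to capture. Intact protein holds antibody on the adjuvant, we spin that down, and what remains binds an antigen-coated well. More intact protein therefore means less light.

Now ask what else we pipetted into that well. Thimerosal is soluble, so it came too. It can pull down the curve's ceiling and change its slope, seemingly by injuring the coating or the antibody. If you use the zero-thimerosal mixture as everyone's standard, you may mistake that dimming for protection. Expressing results relative to cycle zero need not rescue you when the shapes differ.

So six mixtures need six references. Each is an uncycled portion of that very mixture, kept at 4 °C.

At the bench, begin with a checkerboard to settle coating and antibody amounts. Cover the curve in roughly 1.5- to 2.2-fold steps, and compare the six uncycled curves without constraints. Only those that superimpose may share a standard. Then block references and samples for an hour, 1:1 in casein with 0.05% Tween-20. Dilute them in parallel, add antibody, and leave them rotating overnight at 4 °C. Give them three minutes at 1,600 × g and assay the liquid.

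Describe each reference by light = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is the nominal protein concentration. Keep its plateaus and slope when you fit its cycled partners. Divide the reference EC50 by the partner's EC50 and multiply by 100. That is the percentage surviving, and real destabilization by thimerosal will still show in it. Compare mixtures within one run, because results drift between days.

Does this carry over to luminescence and cycling? The logic does, but direct evidence is lacking. Check in every mixture that samples follow the reference shape, known dilutions recover at 80–120%, and relative standard deviations stay within 20%.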